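At a glance, I would have taken a flat cAMP signal to mean an inactive receptor. According to my reading, though, some receptors stimulate and inhibit production of this messenger at once, and disabling either route uncovers the other. More broadly, a single readout can conceal large responses when its contributors behave differently.

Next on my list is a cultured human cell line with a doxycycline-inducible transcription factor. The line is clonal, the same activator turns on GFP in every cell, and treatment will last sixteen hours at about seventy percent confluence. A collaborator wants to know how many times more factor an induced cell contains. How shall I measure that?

A dish has many contributors too, and a lysate would report only their balance. My cells stand in for the receptor's routes, except that nonresponders would dilute the signal without subtracting from it. I have nothing to disable, so I must look at them individually, or risk quoting far too low a figure for those that respond.

Uniform GFP doesn't establish that a second protein accumulates everywhere. In fly tissue it may reach detectable levels in only a minority, which is reason to check my line. I'll immunostain the factor on treated and untreated coverslips, find every cell by DAPI, avoid saturation, and blot parallel wells. If the whole histogram slides upward, I'll send the blot ratio, B. If it splits, I'll send the fraction above the untreated threshold, f, together with 1 + (B − 1)/f, noting that this assumes similar cells and runs high if the apparent negatives are weakly induced.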